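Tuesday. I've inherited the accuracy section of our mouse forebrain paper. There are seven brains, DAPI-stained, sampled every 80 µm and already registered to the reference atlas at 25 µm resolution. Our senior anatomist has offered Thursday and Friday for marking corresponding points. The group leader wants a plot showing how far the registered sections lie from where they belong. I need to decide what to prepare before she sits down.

Each distance will arise from two acts: she decides where a landmark lies in the sections, and the program carries her click into the atlas. Either can miss, and her miss could be several times larger. If she always favours the wrong section, repeats will look reassuring. So I need a stack where I know the truth.

Tomorrow I'll slice the atlas at our usual obliquity and spacing, drop incomplete slices, and add random rotations, shifts, altered contrast and warps borrowed from our brains. The saved transforms give me G, from sections to atlas. Our untouched pipeline, finding angle and planes itself, gives T.

She'll define about 20 scattered atlas points a, and I'll check that their true stack positions s return within 40 µm. Then she'll hunt blind through the unregistered simulation and several real brains, giving clicks h.

My plot will show her error |G(h) − a|, the program's |T(s) − G(s)| and the combined |T(h) − a|, alongside each real brain's combined distances. If those match her error, I've probably hit her limit. If they're far higher, I'll open the overlays. The caption must admit that undamaged atlas slices make the program's job easier.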